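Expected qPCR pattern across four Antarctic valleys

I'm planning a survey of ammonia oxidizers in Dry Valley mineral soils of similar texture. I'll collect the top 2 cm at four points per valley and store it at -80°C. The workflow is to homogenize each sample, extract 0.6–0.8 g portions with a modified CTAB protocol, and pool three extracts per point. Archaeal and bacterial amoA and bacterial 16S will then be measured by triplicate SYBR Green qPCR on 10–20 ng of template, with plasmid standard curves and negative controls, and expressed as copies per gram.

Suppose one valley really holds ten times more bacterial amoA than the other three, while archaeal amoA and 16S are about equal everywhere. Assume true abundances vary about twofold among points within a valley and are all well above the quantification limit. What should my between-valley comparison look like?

A tenfold difference corresponds to about 3.3 cycles at good amplification efficiency, whereas twofold scatter among points is about one cycle. The signal should therefore stand well clear of the variation, provided copies per gram are calculated using each sample's DNA yield, the fraction assayed and the soil mass.

I wonder whether extraction recovery or inhibition could differ between valleys, since these soils can vary in salt content. Erasing the contrast would take a nearly tenfold bias against the rich valley. Similar textures, a common protocol and pooled extracts make that unlikely, and such a bias should also depress archaeal amoA and 16S there. A dilution check would expose substantial inhibition.

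SYBR Green also reports primer dimers and other nonspecific products, which could raise the low values and compress the difference. That matters mainly near the quantification limit, however, and all these targets are well above it. Melt curves should be enough to confirm this.

I expect the rich valley to show about ten times more bacterial amoA per gram, or one log10 unit, with its four points clearly separated from those of the other three valleys. The measured contrast might fall roughly between six- and fifteenfold. Archaeal amoA and 16S should overlap across all four valleys. In the rich valley, the ratio of bacterial amoA to 16S should therefore be about tenfold higher, and the ratio of archaeal to bacterial amoA about tenfold lower.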